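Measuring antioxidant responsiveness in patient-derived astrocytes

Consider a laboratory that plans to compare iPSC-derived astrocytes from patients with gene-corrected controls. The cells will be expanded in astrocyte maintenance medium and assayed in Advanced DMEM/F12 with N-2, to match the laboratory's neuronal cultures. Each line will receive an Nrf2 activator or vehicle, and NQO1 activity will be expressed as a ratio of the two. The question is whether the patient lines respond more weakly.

A small ratio can reflect either a weak response or a high starting level. In primary human astrocytes, neuronal medium based on Advanced DMEM/F12 raises basal NQO1 activity through Nrf2, a shift that vehicle normalization removes from view. It is not established whether iPSC-derived cells behave likewise, so the assay medium should be qualified before genotypes are compared.

Culture a control line in maintenance medium, in the proposed medium, and in Neurobasal supplemented with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. Allow 24 hours, then add 10 nM CDDO-Me or 0.1% DMSO for 30 hours. For both 1 and 2 µg of lysate protein, calculate:

NQO1 activity = (rate without dicoumarol − rate with dicoumarol) / protein mass

Tabulate vehicle activities beside the ratios. Failure in every medium calls for a review of compound, assay and replication. Induction confined to the lower load calls for dilution. Where only the proposed medium fails, change the base before withdrawing supplements or enlarging the experiment. Compare the lines in a medium that preserves induction, and report basal and treated activities for each.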